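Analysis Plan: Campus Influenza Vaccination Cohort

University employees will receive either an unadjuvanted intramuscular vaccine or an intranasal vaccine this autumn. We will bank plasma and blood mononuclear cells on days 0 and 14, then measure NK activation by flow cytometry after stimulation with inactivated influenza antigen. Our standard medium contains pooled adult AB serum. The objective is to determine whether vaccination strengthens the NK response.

The cellular endpoint will be background-subtracted IFN-γ, day 14 minus day 0, within intact and protein G-depleted portions of one serum lot, stratified by cytomegalovirus serostatus. CD107a and CD25 would barely change, because pooled IgG already sustains them. CD25 additionally relies on type I interferon, without detectable IL-2 dependence.

The antibody endpoint will be CD107a with day 14 minus day 0 autologous plasma, both on baseline cells, analyzed by vaccine type. Intramuscular vaccination may increase it. Because published findings conflict, tests will be two-sided, and a pilot will check that depletion spares IFN-γ.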